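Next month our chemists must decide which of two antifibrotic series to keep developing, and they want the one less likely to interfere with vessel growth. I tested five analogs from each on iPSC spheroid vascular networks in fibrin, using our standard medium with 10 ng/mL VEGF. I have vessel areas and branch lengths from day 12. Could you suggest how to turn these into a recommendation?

Retest both series in two media before recommending either: serum-free basal medium, and the same medium with 50 ng/mL VEGF and 20 ng/mL FGF2. Your intermediate dose cannot be assumed to represent both. These factors influence the route of growth more than its extent, favoring outward sprouts over assembly inside spheroids. An analog that looks harmless in one setting may eliminate vessels in the other.

Dose on days 2–12, renewing every three days, with both media and their respective vehicle wells sharing a plate. On days 12–14, express area, branch count and length relative to the matching vehicle. Also flag endothelial sheets, rounding or loss. Repeat across independent differentiations, and test the compound-by-medium interaction where responses diverge.

Judge each analog by its worse result, and favor the series that preserves networks in both media at relevant concentrations. Present this as evidence from culture only. The design has been tried on few compounds, so confirm that your controls form networks in both media and sprout more with supplements around day 6.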